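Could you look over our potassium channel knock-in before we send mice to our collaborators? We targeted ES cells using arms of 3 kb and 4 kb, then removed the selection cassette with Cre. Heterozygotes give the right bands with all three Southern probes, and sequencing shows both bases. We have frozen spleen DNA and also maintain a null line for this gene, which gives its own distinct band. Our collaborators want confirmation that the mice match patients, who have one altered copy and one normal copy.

Your results show that the mutation is present, but they would look the same if targeting had duplicated a stretch wider than your fragments and left a normal copy in tandem. The wild-type chromosome would conceal it. I suggest this plan.

This week, use the spleen DNA for digital PCR, comparing a shared sequence near the mutation with an unlinked reference. Divide the carrier's target/reference ratio by the wild-type ratio and multiply by two. A result near two supports replacement, while three indicates an extra copy. Do not substitute Sanger peak heights.

For an independent answer, mate carriers to your null line and blot the knock-in/null offspring. You should see only the targeted and null bands. A third, normal band would mean that the targeted chromosome retains normal sequence.

If either test is abnormal, sequence the genome and check which channel forms the allele produces before using it as a patient model. Give your collaborators the confirmation only when dosage or the cross supports replacement.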